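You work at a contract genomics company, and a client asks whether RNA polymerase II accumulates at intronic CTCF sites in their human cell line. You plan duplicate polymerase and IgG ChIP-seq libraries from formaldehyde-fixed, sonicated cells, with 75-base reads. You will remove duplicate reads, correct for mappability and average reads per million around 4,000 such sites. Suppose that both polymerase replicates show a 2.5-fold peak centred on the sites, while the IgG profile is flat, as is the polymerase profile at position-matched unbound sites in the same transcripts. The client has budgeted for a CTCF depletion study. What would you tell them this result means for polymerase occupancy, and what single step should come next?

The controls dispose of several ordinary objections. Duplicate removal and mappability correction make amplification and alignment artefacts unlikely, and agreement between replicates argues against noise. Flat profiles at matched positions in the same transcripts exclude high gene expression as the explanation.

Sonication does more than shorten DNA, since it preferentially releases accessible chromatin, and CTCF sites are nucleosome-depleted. The planned libraries are polymerase and IgG only, so none directly samples what sonication released. Would either control notice a surplus of CTCF-site DNA? The matched positions share the transcript but not the open chromatin, and would be flat regardless. IgG brings down very little DNA and may represent the starting pool poorly. A surplus would also recur in each replicate, so their agreement does not help.

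The remaining question is magnitude, which the mechanism does not predict. What is known comes from limited experimental evidence: chromatin that never met an antibody can give a roughly two- to threefold bump at such sites, with IgG still flat. A 2.5-fold peak sits within that range. If this preparation's input rises equally, there is no detectable enrichment for a depletion study to explain.

Tell the client that polymerase accumulation cannot yet be concluded, since preferential release of these sites may explain the entire peak. Before committing the budget, sequence matched input, process it identically, and test whether polymerase reads per input read differ between CTCF and control sites.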